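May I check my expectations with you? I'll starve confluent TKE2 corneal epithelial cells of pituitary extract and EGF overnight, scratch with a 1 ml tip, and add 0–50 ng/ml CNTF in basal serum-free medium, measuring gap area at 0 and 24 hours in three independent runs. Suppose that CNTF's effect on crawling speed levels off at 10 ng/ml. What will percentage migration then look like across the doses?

My first thought is that gap area records everything that covers bare plastic, so CNTF could improve closure through division or survival as well as crawling. To change the curve's shape, though, that contribution would have to be substantial and keep growing above 10 ng/ml. These cells start confluent and deprived of growth factors, so I'd expect re-entering and completing a cycle to take much of the 24 hours. Division and survival would also be driven through the same receptor complex, and nothing here suggests that they need much higher doses. Extra cells are likelier to lift the plateau slightly than to abolish it.

I also wonder whether the wounds could close completely, creating a false plateau at a lower dose. A 1 ml tip leaves a gap of very roughly a millimetre, and two edges advancing at roughly 5–15 µm an hour would cover 240–720 µm, so some gap should remain.

I therefore expect percentage migration, calculated as the fraction of starting gap area lost, to rise from a nonzero baseline up to about 10 ng/ml and then stay roughly level through 50 ng/ml.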